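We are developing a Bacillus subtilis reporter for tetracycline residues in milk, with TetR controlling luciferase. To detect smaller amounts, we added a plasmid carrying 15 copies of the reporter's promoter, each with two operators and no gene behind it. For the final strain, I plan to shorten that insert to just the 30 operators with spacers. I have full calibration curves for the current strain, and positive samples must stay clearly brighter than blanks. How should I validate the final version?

Plan on recalibrating, because the shorter insert will probably be a stronger TetR decoy. In E. coli, bare operators sequester TetR better than the same number inside promoters, even promoters without genes. Expect a response at lower tetracycline concentrations, but also brighter blanks and lower fold induction. Your old calibration could then make clean milk look positive.

Transcription initiation may disturb repressor binding, although this is unproven and spacing may contribute. The evidence is narrow, so test both architectures in Bacillus.

1. Build bare arrays with 5, 10, 20 and 30 operators, since preserving your response will probably take fewer than 30. Use varied 10–30 bp spacers, exclude sigma factor binding elements, and add a downstream terminator.
2. Build promoter arrays spanning the same range. Compare them at matched sites per cell, calculated as repeats × operators per repeat × plasmid copy number.
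3. Use the empty backbone as your zero-decoy control, because it can itself change growth and light output.
4. Titrate tetracycline in your milk preparation, including blanks and several dilutions below your lowest current standard.
5. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is tetracycline concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Fold induction is (1 + α)/α. Too many sites can flatten the curve, in which case you should not report K.
6. Plot K, leak and fold induction against site count for each architecture. Estimate relative potency from the counts that give equal effects, as there is no established conversion factor. Choose the shortest array that meets your detection limit with acceptable blanks.
7. Passage that strain and check array length by restriction digest. Examine single-cell variation too, using a fluorescent version if needed, because repressor decoys tend to increase noise.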